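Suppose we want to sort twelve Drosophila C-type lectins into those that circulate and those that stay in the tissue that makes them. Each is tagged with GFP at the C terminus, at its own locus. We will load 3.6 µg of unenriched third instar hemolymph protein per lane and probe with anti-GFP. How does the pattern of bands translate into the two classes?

Labeling every blank lectin "retained" would misclassify any circulating ones that the blot misses. If C lectins circulate and each is missed with probability m, expect C × (1 − m) bands and C × m misleading blanks. Here m is, loosely, one half or more, so hidden circulating lectins could equal or outnumber visible ones.

Candidates alone cannot separate C from m. Therefore, blot several known circulating proteins, identically tagged and loaded, beside an untagged line, and calculate m = missed/tested. If many are missed, leave blank lectins unclassified until another assay places them.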